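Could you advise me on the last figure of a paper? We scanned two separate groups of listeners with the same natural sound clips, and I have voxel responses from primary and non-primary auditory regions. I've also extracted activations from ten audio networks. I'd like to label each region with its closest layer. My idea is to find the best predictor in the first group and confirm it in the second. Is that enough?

Your second group could confirm the labels almost perfectly, and a different metric could still move them. Regression can disregard features that cortex lacks, but representational similarity analysis (RSA) holds them against the layer. Neither is the established standard, so use both in both groups.

First, fit cross-validated ridge models, score them with correction for reliability, and take each region's median best layer per listener. For RSA, calculate one minus Pearson's r between patterns for all clip pairs, and pick the layer whose dissimilarities have the highest Spearman correlation with the region's.

Keep networks that beat a spectrotemporal filterbank. Express their winners as (index − 1)/(number of layers − 1), averaged over listeners.

Now make the key comparison across network-region pairs. Correlate depths between groups within each metric, and then between metrics. Weak agreement between groups points to noise. If the groups agree well and the metrics agree much less, extra scanning is unlikely to settle it.

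Give your figure a panel for each metric, and reserve unqualified layer labels for where they coincide. Your headline may simply be that non-primary regions match deeper layers, provided both show it.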